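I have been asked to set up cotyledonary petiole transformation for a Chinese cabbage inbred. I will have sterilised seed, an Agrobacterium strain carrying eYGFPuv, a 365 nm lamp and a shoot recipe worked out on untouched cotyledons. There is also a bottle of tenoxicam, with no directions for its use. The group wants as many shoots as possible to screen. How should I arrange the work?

The step that delivers the DNA also stresses the tissue that I need to regrow. Whenever a procedure does that, I have two things to settle: when to protect the material, and what it needs once stressed. The intuitive time for protection may miss the period when it can work, and a recipe from unstressed material may mislead me.

In my case the bacteria could remove 30–70% of the shoots. My instinct would be to add an immune suppressant along with them, but tenoxicam does nothing for regeneration then, or during shoot induction. It helps during germination, perhaps because the cotyledons then meet the bacteria with their defences down. Following my instinct, and copying the recipe, would leave me fewer shoots to screen.

I will sow on 50 µM tenoxicam and withdraw it at excision. I can hope for around 40% more total shoots, though support is slim, so I will keep a solvent control, with three sets of 50 explants each. After a two-second dip at OD600 0.2, the explants get three dark days at 23 °C. Because infection moves the NAA optimum up, I will spread inoculated explants across the recipe's concentration and several above it, leaving cytokinin alone, and choose by shoot counts at 25–30 days.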